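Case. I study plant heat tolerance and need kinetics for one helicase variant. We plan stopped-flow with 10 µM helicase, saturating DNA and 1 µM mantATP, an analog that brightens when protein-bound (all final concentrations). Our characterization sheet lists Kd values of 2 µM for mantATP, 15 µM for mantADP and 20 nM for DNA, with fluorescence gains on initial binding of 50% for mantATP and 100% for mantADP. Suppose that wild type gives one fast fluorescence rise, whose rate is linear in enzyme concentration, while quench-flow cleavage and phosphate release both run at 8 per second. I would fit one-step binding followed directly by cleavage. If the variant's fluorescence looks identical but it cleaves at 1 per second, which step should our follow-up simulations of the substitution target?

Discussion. With enzyme in tenfold excess, each mantATP binds, is cleaved once, and ends as mantADP equilibrating with spare helicase. DNA is saturating, so its binding should not limit either protein.

Before cleavage, the bound fraction is about 10/12, and a 50% gain gives a signal increase of 42%. Afterwards, the bound fraction is about 10/25, and a 100% gain gives 40%. The product is brighter when bound but less often bound, and the effects almost exactly cancel. At this enzyme concentration, everything after initial binding can therefore be invisible, provided no bright intermediate accumulates.

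Slow mantADP release would produce such an intermediate and an overshoot, which is absent, and it could not slow first-turnover cleavage anyway. Impaired initial binding conflicts with the variant's unchanged fast rise. Phosphate release keeps pace with cleavage in wild type, and slowing it alone would not ordinarily delay cleavage measured by quenching.

A step between binding and cleavage survives these tests. Helicases are generally known to close their motor domains around ATP before hydrolysis. If closure runs at 8 per second and is followed by fast cleavage and release, the closed state barely accumulates, however bright it is. The result is one fluorescence rise, linear in enzyme concentration, with cleavage and phosphate release both at 8 per second. A variant closing at 1 per second would then give exactly the proposed data, as would a variant with slower chemistry.

Raising the enzyme concentration should break the cancellation, giving about 48% before cleavage and 73% afterwards at 40 µM. However, the uncovered slow phase would track cleavage under either mechanism, so it would not decide between them.

The defect very probably lies after initial binding and at or before cleavage, but simulating only bond breaking risks modelling an unaffected step. The target should remain unassigned until closure is measured directly in both proteins, for example by interdomain FRET with a noncleavable analog that supports closing. Slower or less complete closure in the variant would direct simulations to domain motion, while equally fast, complete closure would favour chemistry.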